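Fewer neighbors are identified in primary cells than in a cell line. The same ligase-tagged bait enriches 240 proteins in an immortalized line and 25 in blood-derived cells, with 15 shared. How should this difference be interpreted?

Treat it as a difference in sensitivity until shown otherwise. Recovering 15 of the 25 primary cell hits in the line suggests that you are sampling a similar neighborhood less deeply, and the other 225 cannot yet be called absent.

1. Less labeled material is the likeliest cause, since blood cells often yield less protein and express less bait. Compare tag and streptavidin blots at equal loading, along with bait intensity in the MS data. If they are low, increase input or labeling time.
2. Donor variation may be costing statistical power. If the missing proteins are enriched but fall short of significance, pair each donor with its own ligase control and add donors.
3. The cell line list may be inflated by overexpression. Check localization and repeat nearer endogenous levels.
4. Some differences may be biological. Check whether the missing proteins are expressed in the primary cells in that activation state.

The quickest test is to rank the 240 by intensity and locate the shared 15. Clustering near the top suggests a detection limit, whereas losing strong hits while retaining weak ones suggests biology.

Report the 15 as your best supported core. The ten found only in primary cells deserve follow-up, for example by proximity ligation in both cell types, because they appeared despite the shallower experiment.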